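A normal reading from fluorescent sensor bacteria seems to say that their membranes are intact. Yet when the antimicrobial being tested arrives in acidic, lactate-rich culture fluid, that fluid can erase the two spectral peaks on which the reading depends. The mechanism is unknown, and damaged cells may be scored as healthy.

In general, a detector is exposed to everything delivered with the test substance, and any of it may spoil the signal.

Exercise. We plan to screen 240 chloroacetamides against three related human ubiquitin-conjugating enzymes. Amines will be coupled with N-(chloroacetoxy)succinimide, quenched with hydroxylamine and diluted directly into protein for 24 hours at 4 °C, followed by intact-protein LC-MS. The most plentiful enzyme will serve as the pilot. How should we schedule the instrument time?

Solution. These compounds also arrive in their production liquid. The reaction mixture corresponds to the culture fluid, and the enzyme to the sensor. Hydroxylamine costs some deubiquitinases their MS signal, probably through destabilisation, while sparing a close homologue. For our enzymes this is only a suspicion, but a successful pilot could be followed by two unreadable screens. Neutralisation rescues the bacterial assay, but isn't an established remedy here.

Book a short session for all three enzymes first. Incubate each under screening conditions with DMSO, hydroxylamine alone, and quenched and unquenched amine-free mixtures, then compare absolute signal and adducts. Where hydroxylamine lowers the signal, schedule an unquenched screen, provided the unquenched blank leaves most protein unmodified. Include reagent-only wells, reject multiple labelling, and reserve a final session for purified hits.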